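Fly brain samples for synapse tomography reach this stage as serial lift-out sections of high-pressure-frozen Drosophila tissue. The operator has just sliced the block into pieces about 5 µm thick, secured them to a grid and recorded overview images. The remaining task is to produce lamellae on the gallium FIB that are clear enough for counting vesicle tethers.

1. Cover the section tops with organometallic platinum for about 20 seconds, holding the grid perpendicular to the injector. This is the decisive step. Without it, even low-current polishing leaves curtains, apparently because the bare top's texture is transferred into the face.
2. Turn the grid perpendicular to the beam and polish the leading faces through the cap at 30 kV and 1 nA. Platinum laid on a rough face would contain gaps.
3. Look for grooves. If you find any, examine the cap before reducing the current, since it may have worn through.
4. Go back to about 10° and deposit platinum on the faces for about 60 seconds, because the beam enters there next.
5. Thin with progressively lower currents, ending at 50 pA and 150–200 nm. Overtilt by 0.4–0.8° at the end to avoid a thick rear edge.
6. Examine a trial lamella by cryo-TEM, because the evidence is qualitative, comes from plants and is not consistent across labs. Streaks arising at gaps in the platinum mean that the face preparation or coating needs adjusting.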